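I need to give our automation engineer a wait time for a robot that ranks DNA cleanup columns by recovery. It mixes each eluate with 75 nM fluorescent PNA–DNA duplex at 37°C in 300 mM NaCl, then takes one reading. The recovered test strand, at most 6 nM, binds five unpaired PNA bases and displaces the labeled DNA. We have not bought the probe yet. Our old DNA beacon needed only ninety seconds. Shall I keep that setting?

No, because wells would still be brightening, and small timing differences could distort your ranking. Order a ten-base overhang first. Unlike all-DNA exchange, which tops out around six bases and 10⁶ M⁻¹s⁻¹, displacement from PNA improves all the way to ten and still barely reaches 10⁵ M⁻¹s⁻¹.

Then divide 2.3 by the product of rate constant and duplex concentration to estimate when signal reaches 90%. You get five minutes optimistically, or seventeen at 3 × 10⁴ M⁻¹s⁻¹. Program thirty minutes provisionally. Evidence across sequences is limited, so watch one standard for an hour before fixing that delay.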